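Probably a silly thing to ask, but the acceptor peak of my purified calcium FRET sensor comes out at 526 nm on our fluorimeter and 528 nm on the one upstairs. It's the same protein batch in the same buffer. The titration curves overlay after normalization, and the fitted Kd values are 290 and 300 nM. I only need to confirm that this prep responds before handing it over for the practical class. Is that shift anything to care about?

No, a 2 nm difference is normal between fluorimeters. Small differences in wavelength calibration, slit width or detector correction easily move the top of a broad peak that far. Your curves overlay and Kd values of 290 and 300 nM are effectively identical, so the prep responds and is ready to hand over. In the class notes, give the peak as "about 527 nm" and have students take their calcium-free and saturated readings on the same instrument, since raw ratios can differ between machines.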